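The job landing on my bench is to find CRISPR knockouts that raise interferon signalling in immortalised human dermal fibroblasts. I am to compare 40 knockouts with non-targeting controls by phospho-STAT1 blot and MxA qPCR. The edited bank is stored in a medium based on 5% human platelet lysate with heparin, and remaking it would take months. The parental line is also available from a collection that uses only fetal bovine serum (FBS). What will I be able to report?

That depends on whether my controls are resting. Lysate with heparin raises interferon signalling in untreated DBTRG-05MG glioblastoma cells, and my fibroblasts could behave likewise. Ratios to non-targeting wells would never reveal it.

Before remaking anything, I will put control cells into their usual medium, 10% FBS, and 10% FBS with 2 U/mL heparin. At 24 and 48 hours I will measure phospho-STAT1, IFN-β and MxA in triplicate, alongside interferon-treated wells. Everything gets scaled to the serum-only parental cells.

With lysate data alone, I could write, "This knockout raises MxA over controls in lysate medium." Writing "This knockout activates resting fibroblasts" would overreach. If the baseline proves high, I can say that the medium raises it, but "the lysate triggers interferon" would need a "probably", since heparin and serum withdrawal are also in play.

Equally low baselines and similar responses will let me keep the medium. Otherwise I will try two or three FBS passages, recheck, and score the knockouts in FBS, rebuilding from the parental line only if activation lingers.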